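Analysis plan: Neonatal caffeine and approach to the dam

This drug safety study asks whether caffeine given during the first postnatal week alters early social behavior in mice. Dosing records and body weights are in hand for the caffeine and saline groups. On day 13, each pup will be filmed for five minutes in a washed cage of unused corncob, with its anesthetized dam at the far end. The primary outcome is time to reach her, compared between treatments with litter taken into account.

The unused corncob leaves the floor with no smell of home. Despite the dam's scent, most pups may freeze there, pushing both groups toward the cutoff and making caffeine look harmless.

We will therefore amend the setup before collecting latencies. Every pup will get a newly laid, even layer of 100 cc of clean corncob mixed with 30 cc of its own litter's soiled bedding. Because this ratio has not been optimized, we will first confirm that most untreated pups reach the dam. Immobility will be scored separately, and non-arrivals will be censored.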